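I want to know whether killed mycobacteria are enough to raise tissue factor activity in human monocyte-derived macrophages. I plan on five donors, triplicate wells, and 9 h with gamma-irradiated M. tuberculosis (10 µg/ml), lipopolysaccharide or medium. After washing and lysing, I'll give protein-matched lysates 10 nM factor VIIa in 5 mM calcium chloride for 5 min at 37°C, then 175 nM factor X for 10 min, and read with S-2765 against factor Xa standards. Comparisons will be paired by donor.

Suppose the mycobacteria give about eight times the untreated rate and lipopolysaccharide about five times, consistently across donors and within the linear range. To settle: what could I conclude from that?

Let's follow the colour backwards. S-2765 cleavage reports factor Xa, and we attribute that Xa to tissue factor working with the added VIIa. Our lysate is crude, though, so could a macrophage or mycobacterial protease activate factor X or cut the substrate directly?

To explain our result, it would have to supply most of seven extra units of activity over a baseline of one. Tissue factor with VIIa is a very efficient factor X activator, and 10 nM VIIa should essentially saturate it. The competitors are poorly placed: most lysosomal proteases prefer acid, monocytes lose much of their cathepsin G as they mature, and the substrate favours Xa. Bacterial carryover is only a fraction of a small dose after washing. Lipopolysaccharide, a classic tissue factor inducer, also gives a large response without adding bacterial enzymes. So we'd expect a small background, and any constant background would shrink our fold change. Omitting VIIa or adding a blocking antibody would confirm the assignment, but is unlikely to overturn it.

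We should also ask what lysis does. It exposes internal tissue factor and scrambles membrane lipids, activating molecules that were cryptic. All groups get that treatment, so our comparison holds, but it describes total activity rather than activity on intact cells.

We can therefore conclude that killed M. tuberculosis is sufficient to raise total macrophage tissue factor activity about eightfold at 9 h, with no need for live infection. It exceeds lipopolysaccharide at these particular doses, which doesn't establish greater general potency.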